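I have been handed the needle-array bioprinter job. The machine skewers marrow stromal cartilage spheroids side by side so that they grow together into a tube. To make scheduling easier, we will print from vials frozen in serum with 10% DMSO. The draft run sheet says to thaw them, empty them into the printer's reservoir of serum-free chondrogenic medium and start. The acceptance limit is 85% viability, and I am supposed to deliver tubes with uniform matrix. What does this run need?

The needles only hold the spheroids in place. Every joint still forms from two spheroid surfaces, so those are what I must protect. Emptying vials into the reservoir strips away protein along with DMSO, which can kill precisely that layer. I would get a tube crossed by persistent, glycosaminoglycan-poor seams.

Would our limit catch it? A shell of thickness t holds 1 − (1 − t/R)³ of a uniform sphere's cells. With a radius of 250 µm, losing the outer 10 µm costs only 12%, so the batch would pass.

I will therefore wash before loading, keeping everything warm. After thawing at 37 °C, each 1 mL goes into 10 mL of DMSO-free medium with 90% serum. Next come five minutes at 50% serum, five at 10% and a serum-free wash. The tubes will mature at 2% oxygen.

Oncotic shock is only the presumed mechanism, and the evidence is limited. I will pilot this against directly diluted and never-frozen spheroids, locating dead cells by confocal imaging and staining the joints with Alcian blue on day fourteen.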